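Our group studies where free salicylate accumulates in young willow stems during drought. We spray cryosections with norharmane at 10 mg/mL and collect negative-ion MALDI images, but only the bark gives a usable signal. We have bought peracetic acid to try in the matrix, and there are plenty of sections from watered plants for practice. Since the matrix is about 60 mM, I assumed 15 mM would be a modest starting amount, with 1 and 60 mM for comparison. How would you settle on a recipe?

Cluster your test concentrations around 5 mM, comparing 2, 3.5, 5 and 7 mM with plain norharmane. Signal starts falling long before the oxidant approaches the matrix's molarity. Typically 1 mM achieves little and 10 mM is already counterproductive, so your three levels could all make a helpful additive seem worthless.

Before coating, dry matching droplets of 1 mM salicylate on the same anatomical region of three sections per condition. Willow contains its own salicylate, so measure comparable unspotted areas too. Calculate gain as the mean droplet intensity at m/z 137.02 with additive divided by that without. Avoid normalizing to a deuterated standard at this stage, because it is enhanced as well.

Then look at the crystals on both bark and wood, using electron microscopy if the cell walls are too bright under polarized light. You want a fine, uniform layer together with a gain larger than the spread among replicates. Large, patchy crystals suggest excess additive. Between equally good levels, take the lower.

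This window rests on limited evidence from animal tissue, so let your own screen locate it in willow.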